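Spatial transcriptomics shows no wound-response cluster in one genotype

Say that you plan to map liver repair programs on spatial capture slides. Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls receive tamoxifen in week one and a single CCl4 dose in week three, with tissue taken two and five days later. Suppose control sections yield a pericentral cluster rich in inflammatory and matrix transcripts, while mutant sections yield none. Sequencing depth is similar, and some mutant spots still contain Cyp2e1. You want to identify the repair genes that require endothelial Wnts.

Look at the histology before reclustering or testing differential expression. Endothelial Wls loss ahead of one CCl4 dose protects mice from detectable injury, even though some pericentral hepatocytes retain Cyp2e1. Your contrast would therefore set damaged liver against undamaged liver, and ordinary wound-response genes would appear to require Wnts.

Outline necrosis on the day 2 tissue images, and assay ALT/AST if you banked serum. Do this for each genotype. A zonation score cannot stand in for these measurements, because mutants with weakened pericentral markers can have no detectable injury, less injury or the usual amount.

To obtain a repair contrast, prepare a new cohort that receives CCl4 on day 0 and only then its three daily tamoxifen injections. Verify similar day 2 enzyme rises before spending capture slides. Include vehicle-treated animals of both genotypes, since the deletion shifts zonation without any toxicant. For each gene, treating the mouse as the replicate, test the difference (mutant CCl4 − mutant vehicle) − (control CCl4 − control vehicle). Draw your candidate repair genes from that comparison.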